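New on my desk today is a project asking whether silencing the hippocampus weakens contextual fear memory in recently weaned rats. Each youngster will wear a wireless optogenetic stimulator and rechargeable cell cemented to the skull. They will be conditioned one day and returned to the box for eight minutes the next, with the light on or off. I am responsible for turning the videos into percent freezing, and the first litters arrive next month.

Pilot the stimulator before committing the litters. I'll take eight-minute side-view videos of habituated, unshocked weanlings, wearing it and not, and compare movement, stillness, and head position. A youngster that leans the hardware on the floor could be resting or freezing, and reviewing its posture afterward won't tell me which.

The warning comes from limited observations in mice, hence my own check. Any device-induced leaning, or stillness beyond daily variation, means lighter hardware and another pilot. If that fails, I won't report freezing from these rats, and we'll need a separate group silenced without headgear.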